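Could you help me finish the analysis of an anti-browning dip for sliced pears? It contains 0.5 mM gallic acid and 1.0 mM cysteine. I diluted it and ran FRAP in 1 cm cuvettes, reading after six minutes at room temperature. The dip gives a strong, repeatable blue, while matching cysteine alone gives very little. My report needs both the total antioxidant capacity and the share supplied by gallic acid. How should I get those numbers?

The customary calculation subtracts cysteine's reading and credits the remainder to gallic acid, but that could overstate its contribution about twofold. Thiols amplify phenolic FRAP signals, nearly fivefold for certain pairs, often beyond what one or two recycled electrons would explain. The mechanism is unsettled, and the extra colour is no evidence of biological synergy.

First, run each ingredient and their mixture at matching final concentrations, using several ratios. Calculate the percentage bias as 100 × (mixture − sum)/sum. Do this yourself, since my estimates rest on few compounds.

For gallic acid's contribution, add 2.5 µmol mercury(II) acetate per millilitre of original dip before the FRAP reagent. Underdosing leaves active thiol, and overdosing causes cloudiness. Both read high. Require an unchanged blank and agreement with gallic acid alone within about 10%. Mercury is highly toxic, so arrange hazardous-waste collection.

For the total, use CUPRAC, which is close to additive. Combine 2 mL diluted dip with 1 mL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate. Read at 450 nm after 30 minutes. Run gallic acid alongside to express its share on that same scale.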